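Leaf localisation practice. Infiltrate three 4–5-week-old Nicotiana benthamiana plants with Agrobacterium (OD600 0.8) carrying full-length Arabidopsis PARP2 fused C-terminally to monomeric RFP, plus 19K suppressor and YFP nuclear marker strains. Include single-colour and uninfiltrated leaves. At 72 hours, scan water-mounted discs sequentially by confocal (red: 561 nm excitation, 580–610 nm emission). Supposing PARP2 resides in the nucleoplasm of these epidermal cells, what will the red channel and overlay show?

Leaves are full of fluorescent chlorophyll, which could in principle confuse a red image. However, it emits mainly above 650 nm, well beyond the 580–610 nm window, and YFP is barely excited at 561 nm, so neither should contribute appreciably in a sequential scan. The uninfiltrated and single-colour leaves will confirm this.

The red channel will show one bright, round or oval nucleus per expressing epidermal cell, often near the cell edge, with little cytoplasmic signal. The nucleolus will probably appear as a darker spot. In the overlay, red will coincide with the nuclear marker, appearing yellow if YFP is displayed in green, with the shade varying with each cell's expression levels.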